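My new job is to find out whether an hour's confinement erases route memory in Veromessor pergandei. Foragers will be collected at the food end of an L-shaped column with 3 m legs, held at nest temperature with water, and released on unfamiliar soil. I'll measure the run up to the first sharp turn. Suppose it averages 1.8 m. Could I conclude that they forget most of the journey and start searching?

Heat or thirst would be most people's objection, but the holding conditions cover both.

What bothers me is scoring a turn as failure on a task whose correct performance includes turning. Remembering the next step and forgetting the route then give the same reading.

These ants can switch to the inner leg's bearing with no pheromone or familiar scenery, probably according to path-integration state. They also happen to do it early, at roughly 40–80% of the way to the bend, without any long confinement. My 1.8 m would be 60%, so I might be announcing memory loss in ants that were behaving normally.

I could call it a reorientation, and nothing more. To go further, I need five-minute tracks from both confined and immediately released ants, broken at turns beyond 60° that last at least 20 cm. I'll run Rayleigh tests on the post-turn headings and compare their 95% confidence intervals with the inner leg's bearing. A match would support retained retracing, whatever the run length. Only if enough confined ants scatter while the controls take that bearing will I argue that confinement disrupts it.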